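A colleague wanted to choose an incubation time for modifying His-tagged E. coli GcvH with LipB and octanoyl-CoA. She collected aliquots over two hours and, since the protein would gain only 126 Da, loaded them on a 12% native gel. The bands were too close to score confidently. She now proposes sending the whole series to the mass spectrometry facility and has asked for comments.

She should first repeat the series, quenching directly in SDS loading buffer to 1×, and run ordinary 12% SDS-PAGE. The tiny mass gain is no reason to exclude it, because small acidic proteins bind SDS poorly and do not migrate as their masses suggest. Octanoylated GcvH travels visibly faster than apo there, with better separation than on her native gel. With apo and no-enzyme lanes for reference, she should read the lower band as product and see when it stops growing. The facility need only confirm the endpoint.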